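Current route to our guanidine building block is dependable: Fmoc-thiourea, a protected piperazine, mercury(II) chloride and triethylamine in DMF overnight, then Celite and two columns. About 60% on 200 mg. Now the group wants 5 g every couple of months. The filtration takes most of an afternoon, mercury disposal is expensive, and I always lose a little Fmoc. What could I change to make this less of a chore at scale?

I'd replace the mercury with EDC, which activates carbamate-protected thioureas well and gives byproducts that largely wash out.

- Try 200 mg first, with 1.1 equivalents of piperazine, 1.5 of EDC hydrochloride and 1 to 2 of DIPEA in DCM at 0.1 to 0.2 M, warming from 0 °C.
- Stop as soon as it finishes, since overnight triethylamine in DMF probably explains your Fmoc loss.
- Wash with cold dilute citric acid (if your protecting group allows), bicarbonate and brine, checking the washes for product.
- Try crystallisation or one silica plug without triethylamine.

If EDC is sluggish, pilot iodine in DCM with 10 to 20 equivalents of N-ethylmorpholine, which spares Fmoc. Avoid tetramethylpiperidine, which may compete with your piperazine for the carbodiimide. Wash with thiosulfate and remove sulfur on the plug. Confirm at 1 g before going to 5 g, and store the product dry at −20 °C.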